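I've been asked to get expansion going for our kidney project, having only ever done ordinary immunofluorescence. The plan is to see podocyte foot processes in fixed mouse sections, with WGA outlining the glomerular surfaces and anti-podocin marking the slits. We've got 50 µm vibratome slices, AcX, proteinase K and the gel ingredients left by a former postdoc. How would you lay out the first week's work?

I would spend the week taking a few spare slices through staining, anchoring and digestion. Fourfold expansion gives roughly 70 nm resolution, enough for mouse foot processes.

First order biotinylated WGA, acrylamide-modified streptavidin and biotin-488 dye. WGA has few lysines for AcX to anchor and can wash out, whereas this streptavidin joins the gel and holds its pattern. Loss varies between labs, so include a WGA-488 slice, plus one without WGA to check kidney's abundant biotin.

- On Monday, permeabilize, block and apply anti-podocin and 10 µg/mL biotinylated WGA overnight. Replace the APS, any yellow acrylate and old AcX solution, and cast a blank gel. Acrylamide is neurotoxic, so wear gloves.
- On Tuesday, wash and stain overnight with an Alexa Fluor 568 secondary and about 10 µg/mL of the streptavidin. Avoid Alexa Fluor 647, which polymerization largely destroys.
- On Wednesday, wash, image a few glomeruli for reference, then anchor overnight in 0.1 mg/mL AcX.
- On Thursday, infiltrate with standard proExM gelling solution, including 0.01% 4-hydroxy-TEMPO, for 30 minutes on ice. Polymerize covered for two hours at 37°C. Digest in 8 U/mL proteinase K in pH 8 Tris with Triton, salt and 25 mM EDTA, comparing overnight at room temperature with three hours at 60°C.
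- On Friday, wash and add 1 µM biotin-488 overnight.
- Next session, expand through four 20-minute water changes, mount on poly-L-lysine and reimage those glomeruli with a water objective to measure expansion.

Look for winding podocin lines where capillaries are cut tangentially. Cracked or undersized glomeruli usually mean that basement membrane resisted digestion, so digest longer or add collagenase beforehand. If either label is too faint, try shorter digestion, or SDS and heat denaturation instead of proteinase K and stain afterward.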